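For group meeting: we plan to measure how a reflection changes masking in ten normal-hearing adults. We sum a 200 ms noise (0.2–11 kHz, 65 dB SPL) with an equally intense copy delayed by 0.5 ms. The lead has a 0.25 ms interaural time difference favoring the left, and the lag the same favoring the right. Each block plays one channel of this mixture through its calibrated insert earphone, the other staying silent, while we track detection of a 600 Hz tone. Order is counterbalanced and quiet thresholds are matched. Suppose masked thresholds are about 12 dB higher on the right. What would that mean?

A 12 dB gap tempts us to think about an ear advantage, or about the precedence effect favoring the leading side. But only one earphone plays in each block, so our listeners never receive an interaural time difference. We need to work out what each channel contains by itself.

If the lead reaches the left channel at time zero, it reaches the right at 0.25 ms. The lag arrives on the right at 0.5 ms and on the left at 0.75 ms. The left ear thus hears two copies separated by 0.75 ms, and the right hears them separated by 0.25 ms. Adding a noise to its delayed copy creates a comb spectrum, whose first notch here lies near 667 Hz on the left and at 2 kHz on the right. At 600 Hz, the copies are 162 degrees apart on the left, leaving power about 10 dB below a single copy. On the right they are 54 degrees apart, giving about 5 dB above it.

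That makes a 15 dB difference at the tone frequency. An auditory filter roughly 90 Hz wide partly fills the notch, bringing our expectation to around 12 or 13 dB. Could absolute sensitivity limit the benefit? The noise within that filter should still be around 35 dB SPL on the left, comfortably above normal quiet threshold. Could the equipment or the listeners supply the gap instead? Calibration, matched quiet thresholds and counterbalancing leave little room for an effect this large, and inserts make cross-hearing negligible at these levels. The channels would even have nearly equal overall levels, because the ripples average out across the band.

We would read the result, with high confidence, as ordinary monaural energetic masking by two differently comb-filtered noises. The reflection cancels masker energy near 600 Hz on the left and reinforces it on the right, by about the amount needed, so the difference implies neither binaural echo suppression nor any asymmetry in our listeners.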